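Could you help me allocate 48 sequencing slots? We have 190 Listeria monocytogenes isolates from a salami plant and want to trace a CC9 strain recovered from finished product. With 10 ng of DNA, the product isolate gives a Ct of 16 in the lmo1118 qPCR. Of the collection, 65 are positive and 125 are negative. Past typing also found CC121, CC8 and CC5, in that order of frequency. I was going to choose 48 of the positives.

Hold some slots back, because your strain may also be among the 125. A single clone can contain members with and without lmo1118, so the product isolate's result does not make negatives safe to discard.

First, run known positives and negatives for all four assays at 10 ng. Draw each cutoff just above the early true-positive cluster. Wrong-complex signals can appear several cycles later and still satisfy a published threshold, so leave those unassigned.

Next, test the 125 for CC121, the remainder for CC8, and what is left for CC5. Remove only unambiguous positives.

Confirm that the leftovers are L. monocytogenes and give them first claim on sequencing. Use about three slots to verify removed isolates, and spread the rest over the 65 by location and date. If the leftovers would fill the run, sample both groups and label the others unresolved. Judge matches by whole-genome distance.

Finally, estimate the share of CC9 missed as Uf/(65 + Uf), with U the number of leftovers and f the proportion of sequenced leftovers that are CC9.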